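What else sticks to an astrocyte bead? When ACSA-2 antibody beads are used on juvenile mouse forebrain, many myelin-lineage cells are captured too, probably because some display the same antigen. Their RNA can then be attributed to astrocytes. A selection tool takes whatever bears its marker, including cells absent from its original validation.

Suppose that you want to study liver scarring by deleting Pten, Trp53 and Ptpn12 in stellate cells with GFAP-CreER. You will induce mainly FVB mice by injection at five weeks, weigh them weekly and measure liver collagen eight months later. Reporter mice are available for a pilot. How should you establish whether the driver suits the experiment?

Again, one marker does the selecting, here throughout an entire animal.

| Role | Bead sorting | Liver study |
|---|---|---|
| Selector | ACSA-2 | GFAP promoter |
| Intended cells | Astrocytes | Stellate cells |
| Possible extras | Myelin lineage | Skin endothelium |
| Cost | Misassigned RNA | Misassigned illness and early losses |

A pilot confined to expected cell types could approve a cohort that never reaches eight months. Unlike contaminants in a suspension, the extra cells cannot be removed on a column, so they must be found before you commit.

Their identity has to be learned by observation. One GFAP-CreER line recombines in a small percentage of skin endothelial cells, and losing these three genes produces angiosarcoma in nearly all mice. Pten/Trp53 deletion alone gives no vascular warning.

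Compare induced and uninduced reporters, adding CD31 to the stellate and glial stains in every organ. Prioritise skin of the head, extremities and perianal area. Deliberately search CD31-positive vessels, and report labelled cells as a fraction of endothelium, counting about 3,000 across mice before calling a site below 0.1%.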